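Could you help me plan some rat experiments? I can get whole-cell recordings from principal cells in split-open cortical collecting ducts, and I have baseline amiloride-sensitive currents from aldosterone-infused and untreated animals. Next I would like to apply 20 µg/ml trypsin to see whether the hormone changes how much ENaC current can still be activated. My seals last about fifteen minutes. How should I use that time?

Spend it cycling amiloride on and off every two minutes, and fix your reading time beforehand. In mouse tubules, trypsin responses crest at around 3–5 minutes and then fall, while collecting duct currents also rise unprompted, so waiting for a plateau loses signal and accumulates drift. Rat timing may differ, so run pilots and shift the reading for all groups if necessary. Otherwise, start trypsin at zero and calculate R = ΔI(+3 min)/ΔI(−1 min), where ΔI is amiloride-sensitive current. Give separate cells from each hormone group a mock exchange, and subtract their mean R from each corresponding treated cell's R.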